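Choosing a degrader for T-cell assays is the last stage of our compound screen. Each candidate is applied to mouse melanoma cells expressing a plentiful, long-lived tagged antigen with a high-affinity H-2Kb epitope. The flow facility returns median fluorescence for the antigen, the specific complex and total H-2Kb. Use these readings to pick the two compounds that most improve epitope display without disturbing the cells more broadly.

Rejecting compounds that raise total H-2Kb could discard your best candidates, because extra peptide can bring additional class I to the surface.

1. Subtract antigen-free staining and rank the specific signal against vehicle. Dividing by total H-2Kb would penalize compounds that add complexes.
2. Stain H-2Db, because it should stay flat if this epitope explains the rise.
3. Treat parental cells, because a rise there reveals an antigen-independent effect.
4. Keep leaders that pass both checks, even if their H-2Kb rises. Evidence for that rise is limited, so measure it rather than requiring it.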